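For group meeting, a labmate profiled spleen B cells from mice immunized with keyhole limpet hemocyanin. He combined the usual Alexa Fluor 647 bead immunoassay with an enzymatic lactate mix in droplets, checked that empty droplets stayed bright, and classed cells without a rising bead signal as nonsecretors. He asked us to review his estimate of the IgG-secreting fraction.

Some of his nonsecretors may have destroyed their probe's fluorescence. This requires cells and lactate mix together, so bright empty droplets cannot exclude it. He should image matched cells with and without mix, then calculate whole-droplet percentage loss as 100 × (1 − lowest later intensity / first intensity). Losses above the median plus three standard deviations of occupied, mix-free controls make IgG unmeasurable, and he should report how often they occur. Merely discarding them enriches for low lactate release. If they are frequent, his secreting fraction should come from the mix-free run.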